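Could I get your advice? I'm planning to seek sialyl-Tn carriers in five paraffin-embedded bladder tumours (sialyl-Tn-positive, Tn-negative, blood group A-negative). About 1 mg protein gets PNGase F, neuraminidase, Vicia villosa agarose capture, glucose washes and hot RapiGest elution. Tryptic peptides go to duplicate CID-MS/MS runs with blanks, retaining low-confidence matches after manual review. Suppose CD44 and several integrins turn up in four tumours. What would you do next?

The mass spectrometer detects peptides from whatever leaves the beads, so its link to sialyl-Tn rests on the capture. Neuraminidase converts sialyl-Tn to Tn, whose GalNAc binds Vicia villosa lectin. Pre-existing Tn, blood group A and GalNAc-terminated N-glycans could compete, but tumour selection and PNGase F largely remove these alternatives. Other terminal GalNAc structures are probably minor contributors.

Nonspecific recovery matters more. Glucose washes remove weak binders, but hot RapiGest releases everything remaining, including proteins stuck to agarose or crosslinked to true carriers by fixation. Without any sialyl-Tn on CD44 or integrins, some of their peptides could therefore still appear repeatedly while blanks stayed clean. Nevertheless, CD44 has a heavily O-glycosylated stalk and is a strong candidate. The integrins are plausible but less secure.

Low-confidence matches could also inflate the list, particularly among related integrins. This would matter for single-peptide assignments, but is unlikely to explain several distinct, well-matched peptides recurring across four tumours.

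The result would be a reasonable candidate list, and the next step is targeted validation, starting with CD44 and the best-supported integrin. Repeat capture without neuraminidase and with competing GalNAc, expecting true carriers to fall in both. Then immunoprecipitate each protein, preferably from frozen tumour, and blot for sialyl-Tn, checking for a neuraminidase-sensitive band of the right size. Proximity ligation on existing sections can locate the association in tumour cells, while electron-transfer fragmentation of glycopeptides with sialic acid retained would establish attachment directly.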